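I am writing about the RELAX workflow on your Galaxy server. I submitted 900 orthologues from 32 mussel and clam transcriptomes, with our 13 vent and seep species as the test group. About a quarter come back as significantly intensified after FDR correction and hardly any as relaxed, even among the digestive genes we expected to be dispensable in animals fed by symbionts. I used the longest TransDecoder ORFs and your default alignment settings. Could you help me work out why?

My best bet is alignment error. Misaligned codons look like a small class of sites with very high omega, which RELAX can read as intensification. Longest ORFs invite this through mismatched isoforms, retained introns and chimeric ends.

Inspect twenty top hits. Huge omega values at a few clustered sites suggest bad sequence, whereas one long branch or an odd gene tree suggests paralogues, my second suspect.

Choose isoforms by homology to a reference protein, realign with MACSE or codon PRANK, mask with HmmCleaner and prune paralogues. Rerun those twenty with synonymous rate variation before repeating all 900. BUSTED-E helps flag residual errors.

Then test your symbiotic mussels and clams separately against the same reference, leaving the other group unassigned. RELAX fits one K to all 13, so intensification in one lineage can hide relaxation in another.

Also check whether your digestive genes are missing from the vent species. Dispensable genes often stop being expressed, so transcriptomes miss the best candidates, and confirming loss requires genomic data.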